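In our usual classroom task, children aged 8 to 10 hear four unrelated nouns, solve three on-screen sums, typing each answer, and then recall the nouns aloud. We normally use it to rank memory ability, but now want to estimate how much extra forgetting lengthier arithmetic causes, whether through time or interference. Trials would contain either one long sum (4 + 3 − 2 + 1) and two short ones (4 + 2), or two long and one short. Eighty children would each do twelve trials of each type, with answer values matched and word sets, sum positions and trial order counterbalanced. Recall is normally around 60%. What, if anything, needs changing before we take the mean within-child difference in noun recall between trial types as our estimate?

The two trial types differ by the replacement of one short sum with one long sum. Both contain four nouns and three typed answers, and matching answer values equates the typing required. Counterbalancing deals with word difficulty, sum position, practice and fatigue. Because the nouns come first, the sums on a trial cannot alter their initial presentation.

The extra long sum adds both delay and processing. That would be a confound if the aim were to separate time from interference, but the stated target includes both. Likewise, children may rehearse, slow down or make more errors on long sums, but those responses are part of the total effect of setting lengthier arithmetic in this task.

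A task built for ranking children might yield unreliable individual difference scores. Only the group mean is needed here, however, so the issue is its precision. Each child attempts 48 nouns per condition. At 60% recall, treating nouns as independent gives a sampling error of about 10 percentage points for one child's difference, or about 1.1 points across eighty children. Allowing for clustering within trials and real variation between children might raise that to 1.5, giving a 95% interval of roughly plus or minus 3 points. The manipulation is modest, but even a small effect would be usefully bounded.

Compression of the scale is also unlikely, since recall near 60% leaves ample room in both directions. Forgetting need not grow equally with each long sum, but that does not bias the comparison of two with one.

Nothing needs changing. The study can run as planned, with the mean within-child difference estimating the extra forgetting caused by making a second of the three sums long.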